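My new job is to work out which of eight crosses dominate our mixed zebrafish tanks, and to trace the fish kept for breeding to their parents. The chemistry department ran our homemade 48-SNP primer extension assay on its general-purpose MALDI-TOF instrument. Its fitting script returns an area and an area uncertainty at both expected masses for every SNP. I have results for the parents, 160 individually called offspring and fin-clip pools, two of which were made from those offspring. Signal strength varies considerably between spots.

Above all, I should take each uncertainty off its area before calculating a proportion, so that x = area_A − uncertainty_A and y = area_B − uncertainty_B in every sample. A script that fits both masses can mistake baseline for a missing allele's peak. On faint spots, a raw ratio then makes a homozygote look partly heterozygous. Subtraction can undo much of that while hardly disturbing true heterozygotes.

The rest follows in order.

1. I'll reject low totals. The iPLEX cutoff of about 3 for x + y may not suit these units, so I'll choose mine from uncalled spots, retaining any with good signal. Surviving negatives become zero.
2. I'll compute p = atan2(y, x)/(π/2) in radians, although this scale has no proven advantage over a simple ratio.
3. For every SNP, I'll estimate each genotype's mean and standard deviation from all called fish. Plots of sqrt(x² + y²) against p, before and after subtraction, will show whether homozygotes tighten. The evidence is slim, and this instrument may gain little.
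4. I'll evaluate the three normal densities for each fish and scale them into probabilities. I'll assign parents both with and without a 1% error rate, since one discordant marker can otherwise decide the family. If heterozygotes sometimes drop a peak, I'll keep the error allowance.
5. I'll read pool frequencies off straight lines joining the AA, AB and BB means at 0, 0.5 and 1, clamped at either end. This is the other essential step, because balancing heterozygotes leaves misplaced homozygote endpoints uncorrected.
6. I'll estimate cross contributions by nonnegative least squares against parental average frequencies, then divide them by their sum. SNP weights will be the squared Welch statistic, (m₁ − m₂)²/(s₁²/n₁ + s₂²/n₂), using the means, standard deviations and sizes of the clusters on either side of the pool.

Before reporting these approximate shares, I'll compare the two known pools with their members' genotypes, particularly where subtraction might have removed a rare allele's weak peak.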